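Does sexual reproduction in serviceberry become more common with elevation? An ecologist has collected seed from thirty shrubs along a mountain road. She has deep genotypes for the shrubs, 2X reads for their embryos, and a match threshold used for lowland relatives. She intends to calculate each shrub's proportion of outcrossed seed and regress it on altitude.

At maternal homozygous sites, mismatches come from foreign alleles, f, or background error, e, so match is approximately 1 − e − f. A borrowed threshold assumes that e is shared. Yet e can differ by several percentage points between genotypes, even with identical ploidy, coverage and kit. High-error upland shrubs could therefore create a false trend.

A mother's own DNA has f = 0. Sequencing one to three independent libraries of it at 2X therefore measures 1 − e, and replicate match minus embryo match estimates f. Count embryos as outcrossed only when they fall below their mother's replicate-calibrated cutoff, then fit the regression.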